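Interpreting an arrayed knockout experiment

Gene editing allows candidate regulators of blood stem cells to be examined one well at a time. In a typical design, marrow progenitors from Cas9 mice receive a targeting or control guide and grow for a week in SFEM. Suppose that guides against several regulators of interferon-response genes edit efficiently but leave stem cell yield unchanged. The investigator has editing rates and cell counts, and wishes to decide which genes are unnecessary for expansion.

These knockouts need testing in a second medium. Albumin-containing media such as SFEM promote differentiation and the release of inflammatory cytokines, which may substitute for basal interferon signaling. More complete editing would not remove that substitute. Polyvinyl alcohol (PVA) medium keeps the cytokines low and preserves repopulating cells.

The essential step is to divide each donor's control and knockout cells between SFEM and PVA medium. Prepare the latter from F-12 with 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Plate 100,000 Lin−cKit+ cells/ml on fibronectin at 5% oxygen, and exchange two-thirds of the medium every two to three days.

Use two independent guides per gene, together with an essential-gene control that should impair growth in both media. If confirming with inhibitors, find their lowest effective doses in PVA. Establish that the environments differ by measuring lineage-positive cells and secreted CCL5, IL-1β and IFN-β.

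On days 3 and 7, obtain absolute Lin−Sca-1+cKit+CD150+CD48− counts, since a shrinking population can still rise in frequency. For each donor and medium, calculate R = knockout count / control count. Test log(R in PVA) − log(R in SFEM) against zero across donors. A negative difference indicates greater dependence in PVA.

To examine compensation, add IFN-γ, initially at 160 ng/ml, to knockout and control PVA cultures. Normalize each to its own cytokine-free counterpart and look for a benefit confined to the knockout. Add an EPCR+CD34− gate because interferon induces Sca-1. Rescue may be partial, and it cannot be expected if the deleted gene is needed to respond to IFN-γ. Finally, measure interferon-response transcripts and confirm equal loss of the target protein in both media.

Cytokine compensation is a tentative explanation, since the media differ in several ingredients, and not every gene will be masked. State the medium with each conclusion, and support functional claims by transplantation.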